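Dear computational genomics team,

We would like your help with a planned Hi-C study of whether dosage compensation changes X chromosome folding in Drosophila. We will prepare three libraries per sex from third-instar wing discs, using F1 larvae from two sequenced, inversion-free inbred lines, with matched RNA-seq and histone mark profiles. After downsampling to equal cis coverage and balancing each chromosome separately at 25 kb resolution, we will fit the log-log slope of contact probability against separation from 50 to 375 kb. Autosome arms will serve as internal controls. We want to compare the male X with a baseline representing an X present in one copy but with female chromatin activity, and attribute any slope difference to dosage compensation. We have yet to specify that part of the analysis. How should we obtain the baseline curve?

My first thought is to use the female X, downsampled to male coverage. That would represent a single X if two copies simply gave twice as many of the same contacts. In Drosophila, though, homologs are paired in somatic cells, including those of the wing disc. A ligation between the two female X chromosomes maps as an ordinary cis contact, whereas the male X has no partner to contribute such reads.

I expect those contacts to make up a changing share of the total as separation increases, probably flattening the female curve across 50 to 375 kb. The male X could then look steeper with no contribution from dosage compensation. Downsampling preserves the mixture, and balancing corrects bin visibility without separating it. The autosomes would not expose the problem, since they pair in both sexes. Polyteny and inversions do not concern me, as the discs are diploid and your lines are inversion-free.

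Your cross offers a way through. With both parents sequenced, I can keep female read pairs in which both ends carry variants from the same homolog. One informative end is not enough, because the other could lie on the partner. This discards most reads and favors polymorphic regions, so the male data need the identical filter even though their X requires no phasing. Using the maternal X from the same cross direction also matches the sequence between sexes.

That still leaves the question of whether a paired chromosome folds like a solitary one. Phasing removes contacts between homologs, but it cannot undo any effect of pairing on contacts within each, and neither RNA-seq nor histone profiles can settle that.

Since you intend to attribute the whole difference to compensation, that gap rules out using the phased curve itself as the baseline. Every female read comes from a nucleus where the X had a partner. Without one, the fibre might be more flexible and redistribute its own contacts, changing the slope even at female activity.

The baseline has to let that refolding happen, so I would simulate it. Build a polymer model of two tethered X chromosomes, with states assigned from the female histone and expression data. First check that it reproduces the female contacts within and between homologs, which is where phasing is useful. Then run it afresh with the copies apart and untethered, keeping the states and density unchanged. The decay of an unpaired copy, binned and fitted like your libraries, is the baseline.

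The shift between the two simulations estimates the effect of losing pairing. I would report any further shift in the measured male X as the candidate compensation effect, conditional on the model.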